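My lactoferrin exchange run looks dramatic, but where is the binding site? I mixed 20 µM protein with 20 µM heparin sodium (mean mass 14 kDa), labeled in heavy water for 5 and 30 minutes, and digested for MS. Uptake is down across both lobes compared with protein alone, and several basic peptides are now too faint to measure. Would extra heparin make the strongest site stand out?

More would probably make it worse. Several proteins can cluster on each long chain, so even your equal-molar mixture may shield unrelated surfaces and suppress peptide recovery.

Cut heparin to 4 µM (0.056 mg/mL), giving a fivefold protein excess, and run 10 µM and no heparin in parallel. Add a 15-second labeling point, as five minutes could miss the remaining protection. Look for returning peptides and a discrete footprint, then adjust to the least heparin that delivers both reproducibly. Results elsewhere are inconsistent, so let those checks decide whether 5:1 suits lactoferrin.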